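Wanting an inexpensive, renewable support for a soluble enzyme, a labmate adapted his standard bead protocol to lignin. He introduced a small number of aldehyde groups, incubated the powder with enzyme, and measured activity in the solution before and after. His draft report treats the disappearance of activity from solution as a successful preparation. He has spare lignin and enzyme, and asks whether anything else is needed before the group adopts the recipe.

The recipe is not ready, because he has yet to show that the bound enzyme works. Light activation makes sense on inert beads, where it limits distortion from multiple bonds. On lignin it can sharply lower activity, probably because the enzyme lies against uncovered hydrophobic backbone. Good and bad preparations can both empty the supernatant.

His priority should be a carrier with roughly 1.5 mmol/g of aldehyde. He should load it and his present carrier with 5 mg of protein per gram for equal times, adding a denser version if material permits. There is no established benefit beyond 1.9 mmol/g.

Alongside these, he needs carrier treated with sodium borohydride before any enzyme is added. If this still takes up much of the protein, adsorption is occurring without covalent chemistry.

He should then wash the solids and rank them by activity per gram. His existing measure, activity removed from solution divided by activity offered, is only the yield. Recovery is the specific activity of the bound enzyme divided by that of the free enzyme.

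If yield and control binding are high but recovery is poor, he should make the surface hydrophilic. This takes an overnight incubation with 10 mg/mL polyethyleneimine at pH 10, borohydride reduction and washing, followed by one hour with enzyme in 10 mM phosphate at pH 8. Grafted glucosamine oxidized with periodate is a covalent alternative.

For reversibly bound enzyme, he should extract a sample with 3 M sodium chloride, then ethanol, and examine the fractions by electrophoresis. Protein that needs ethanol for release points to lingering hydrophobic contact. The preferred catalyst should also withstand several reaction cycles.

Even a good preparation may lose most of its activity, and some enzymes need another support. The density advice has a slim evidence base and may not suit enzymes activated by hydrophobic surfaces, including many lipases, so his own comparison should settle the choice.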